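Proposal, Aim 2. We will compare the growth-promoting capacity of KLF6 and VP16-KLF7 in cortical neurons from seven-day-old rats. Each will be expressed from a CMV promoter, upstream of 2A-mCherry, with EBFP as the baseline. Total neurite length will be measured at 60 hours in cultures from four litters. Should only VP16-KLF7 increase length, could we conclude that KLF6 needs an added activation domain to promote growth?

Review. This inference assumes that giving two proteins the same modification treats them equally. Yet an identical attachment can be harmless to one and costly to its closest relative. When that happens, a comparison intended to rank their natural abilities partly ranks their tolerance of the attachment.

Your shared modification is the linked reporter. A response to VP16-KLF7 would show that the neurons can grow and that the design suits that protein, but would not validate the KLF6 arm. You could underestimate KLF6 and spend months engineering an activator that it does not need.

In fact, wildtype KLF6 lengthens neurites by roughly 40% at this age without VP16, while expression as KLF6-2A-mCherry can erase most of that gain. The size of the penalty is approximate and its mechanism unresolved, but it could produce exactly the outcome you describe. Your conclusion would not follow.

Please rebuild the aim around untagged KLF6, ending at its stop codon. Mark cells in every arm with a separate EGFP plasmid, one part to four parts test or control plasmid, and hold total DNA constant. Verify raised KLF6 in the green cells of that arm, trace at least 200 neurons per condition, and compare culture means across your four litters. Any negative result from linked KLF6 should be repeated with the untagged gene before you interpret it.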